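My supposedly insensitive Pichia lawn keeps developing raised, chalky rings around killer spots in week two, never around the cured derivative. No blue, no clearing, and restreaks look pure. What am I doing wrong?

Probably nothing. A repeatable ring that appears only around the killer suggests a real response, and "insensitive" only ever meant that the lawn doesn't die. Some yeasts respond to killers with a late, raised white halo rich in elongated cells, without clearing, staining or losing viability. That is my best bet, though it needs checking in your Pichia, since film-like growth or sporulation can also look chalky. The toxin is a good candidate trigger, though not yet proven.

Start by comparing wet mounts from the ring, the distant lawn and beside the cured spot. Count the ratio of elongated to normal cells using a fixed shape criterion, and look for asci or simply more cells. Crystals that dissolve in dilute acid would point to a mineral deposit instead. Plate equal cell numbers from ring and distant lawn and compare colony counts, since halos can also accompany killing. Also replate ring cells as a fresh lawn. If they look normal and form rings again, the change is induced rather than a selected variant.

The main alternative is that curing changed something else, such as respiration, so the two spots alter nutrients or pH differently. Check that the cured strain grows on glycerol and makes similarly sized spots, then try independently cured clones on well-buffered agar.

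To test the toxin, put concentrated cell-free killer supernatant in wells beside heated, protease-treated and cured equivalents, replenishing every few days. Rings around only the untreated killer sample would implicate a secreted protein. If none respond, grow the spots on a 0.2 µm membrane to test for a diffusible signal.

Photograph daily and keep those plates, because this could be a finding.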